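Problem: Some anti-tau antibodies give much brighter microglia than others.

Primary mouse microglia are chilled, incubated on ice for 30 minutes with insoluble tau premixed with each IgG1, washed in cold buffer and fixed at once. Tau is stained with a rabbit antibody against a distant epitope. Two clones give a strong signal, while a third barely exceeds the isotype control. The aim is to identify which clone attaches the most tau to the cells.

Action: Subtract background, divide the signal per cell by the isotype value, and rank the brightest clone first. Confirm the order in independent cultures.

Reason: Brightness can mislead when microglia spend hours with tau at 37°C. Fcγ receptor engagement then promotes lysosomal degradation, so an effective antibody can leave cells dimmer than control. These cells stayed on ice until fixation, which essentially stops both internalisation and lysosomal digestion. The stain therefore reports tau bound at the surface, and the two bright clones are the better ones for this purpose.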